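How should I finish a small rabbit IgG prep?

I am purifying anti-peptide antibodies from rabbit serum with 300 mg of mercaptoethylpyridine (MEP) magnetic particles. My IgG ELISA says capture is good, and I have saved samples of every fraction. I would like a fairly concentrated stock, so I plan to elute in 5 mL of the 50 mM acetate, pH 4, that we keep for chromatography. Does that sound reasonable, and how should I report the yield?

I would change both the buffer strength and the volume. Your plan puts the particles at 60 mg/mL. Even at 20 mg/mL, that buffer may free less than a fifth of the bound IgG, whereas 0.5 M acetate can free about three quarters. Dropping below pH 4 may not rescue a weak eluent. Stronger acetate buffers better, and the extra salt may also loosen binding, though their separate contributions are unclear.

1. Do the binding and washing in 50 mM Tris-HCl, pH 8, with no added salt. Skip water rinses, which may strip antibody.
2. Prepare 0.5 M total acetate from about 0.08 M sodium acetate and 0.42 M acetic acid, and adjust it to pH 4.
3. Test small portions with 0.05, 0.1, 0.5 and 1 M acetate at your intended loading and particle concentration. The evidence is narrow and experience elsewhere is mixed, so let this decide. Take the weakest buffer that reaches your target, because purity falls as strength rises. At 1 M, elution may add no purification, and the product may precipitate after freezing and thawing.
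4. Fully resuspend the main batch in your chosen buffer at 20 mg/mL, which is about 15 mL. Mix for ten minutes, apply the magnet and collect the liquid.
5. Repeat if you value yield above concentration.
6. Report release as eluted IgG/(feed IgG − unbound IgG − wash IgG), using your ELISA. Check albumin by SDS-PAGE, since a total protein reading would count it as product.

To judge a smaller volume, estimate the released fraction as f = 1/(1 + Kc), where c is the particle concentration in mg/mL. Start with K near 0.017 mL/mg for 0.5 M acetate, then fit your own for each buffer. In 5 mL, expect to leave about half your antibody behind even with the stronger eluent.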